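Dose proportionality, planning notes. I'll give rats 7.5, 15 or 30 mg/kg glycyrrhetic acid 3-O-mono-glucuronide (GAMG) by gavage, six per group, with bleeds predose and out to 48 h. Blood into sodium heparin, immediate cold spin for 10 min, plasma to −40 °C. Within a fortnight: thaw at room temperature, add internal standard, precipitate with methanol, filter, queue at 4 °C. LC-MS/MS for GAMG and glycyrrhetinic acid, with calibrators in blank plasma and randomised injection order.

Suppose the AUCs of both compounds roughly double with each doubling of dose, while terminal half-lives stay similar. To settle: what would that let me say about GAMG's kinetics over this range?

Oral AUC equals dose times bioavailability divided by clearance, and metabolite AUC also depends on the fraction converted. Saturating any step would generally change AUC per unit dose. Could GAMG hydrolyse during handling and distort this? It is an ether glucuronide, unlikely to break down much with prompt chilling and brief frozen storage, and a constant fractional loss would cancel between doses anyway.

I could therefore say that GAMG shows approximately linear, dose-proportional oral kinetics in rats from 7.5 to 30 mg/kg, with no evident saturation of absorption, conversion to glycyrrhetinic acid or elimination. I'll report dose-normalised AUCs, half-lives and the slope of log AUC against log dose, with its confidence interval.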